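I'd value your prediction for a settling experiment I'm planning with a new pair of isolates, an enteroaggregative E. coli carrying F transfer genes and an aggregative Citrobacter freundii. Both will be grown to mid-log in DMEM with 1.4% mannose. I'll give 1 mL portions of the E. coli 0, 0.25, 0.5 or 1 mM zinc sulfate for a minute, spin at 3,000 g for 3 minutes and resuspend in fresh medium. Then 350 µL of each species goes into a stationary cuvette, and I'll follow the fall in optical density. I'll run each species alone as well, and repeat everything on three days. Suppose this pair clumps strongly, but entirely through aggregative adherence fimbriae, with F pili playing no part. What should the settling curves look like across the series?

The useful thing to trace here is the zinc. It meets the E. coli for a minute, when it can interfere with F pili, but your hypothetical clumping doesn't use them. Most dissolved zinc then leaves with the supernatant, while the fimbriae stay on the cells through the gentle spin.

Could the remainder alter surface charge enough to weaken clumping? If roughly 20 to 50 µL stays behind, resuspending in 1 mL and mixing with Citrobacter leaves about 10 to 25 µM at the top dose. Some more will be bound to cells, but fresh DMEM supplies over 2 mM calcium and magnesium, plus physiological salt. That small addition is unlikely to disrupt strong fimbrial adhesion.

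Zinc can also precipitate with DMEM's phosphate and bicarbonate, and that portion would follow the pellet into the cuvette. Complete precipitation would give at most roughly 0.07 mg/mL there. This could add some turbidity or slightly hasten settling at the upper doses, but it is unlikely to mimic inhibition of an already strongly clumping pair. A cell-free 1 mM tube taken through the same steps would show its optical contribution.

I'd expect essentially overlapping curves at 0, 0.25, 0.5 and 1 mM, each showing a steep fall in optical density as the clumps leave the light path, then a low plateau. There should be no progressive slowing with zinc. Each species alone should settle more slowly, according to its own autoaggregation.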